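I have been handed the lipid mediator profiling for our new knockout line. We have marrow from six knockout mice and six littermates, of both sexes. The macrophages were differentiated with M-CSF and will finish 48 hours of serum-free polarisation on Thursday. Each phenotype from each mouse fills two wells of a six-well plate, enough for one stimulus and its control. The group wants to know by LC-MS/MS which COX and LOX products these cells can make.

First I must get one batch of sterile-filtered Staphylococcus aureus-conditioned medium to use as my stimulus. My habit would be A23187 at 2.5 µM for 15 minutes, but polarised mouse marrow macrophages can respond weakly to that, leaving minor products undetected in both genotypes. Conditioned medium should bring out substantially more COX and 5-, 12- and 15-LOX products.

I will change each well into 1.5 mL PBS with 1 mM calcium chloride, add 15 µL conditioned medium (1% v/v), and allow 3 hours at 37 °C. Controls get 1% uninoculated broth. Supernatants go into 3 mL ice-cold methanol with deuterated standards, then sit at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.

The evidence is thin and other labs' results are mixed, so I will check induction by dividing protein-normalised stimulated amounts by control amounts for each class. I also need a cell-free stimulus blank and a viability reading. Finally, I will compare genotypes within sex, since female cells may make several times more.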